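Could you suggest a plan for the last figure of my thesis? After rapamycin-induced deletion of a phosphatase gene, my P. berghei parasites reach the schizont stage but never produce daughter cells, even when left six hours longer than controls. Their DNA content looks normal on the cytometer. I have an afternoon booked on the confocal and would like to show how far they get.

Most people would stain the DNA and count each spot as a nucleus. That could make your mutant look nearly finished, because chromosome sets separate within an intact envelope and the last nuclear division accompanies segmentation. Even confocal DNA images cannot show which spots share a nucleus.

Instead, split each late sample. Count nuclear bodies on a Giemsa thin smear, and separately count "Hoechst foci" after ten minutes in Hoechst 33342 at 37°C. Score 100 schizonts per stain and condition in three independent experiments, grouping both counts as 2–5, 6–10 or above 10. Confirm that the stains roughly agree in segmented controls, then compare deletion with control within each stain.

Given your normal DNA content, many foci with few Giemsa nuclei would suggest that the final division fails. Two low counts would suggest impaired segregation, and two normal counts a segmentation defect.

This reading has had little validation, and crowded nuclei can merge in Giemsa. Show both counts, and use your confocal afternoon to image an envelope marker.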